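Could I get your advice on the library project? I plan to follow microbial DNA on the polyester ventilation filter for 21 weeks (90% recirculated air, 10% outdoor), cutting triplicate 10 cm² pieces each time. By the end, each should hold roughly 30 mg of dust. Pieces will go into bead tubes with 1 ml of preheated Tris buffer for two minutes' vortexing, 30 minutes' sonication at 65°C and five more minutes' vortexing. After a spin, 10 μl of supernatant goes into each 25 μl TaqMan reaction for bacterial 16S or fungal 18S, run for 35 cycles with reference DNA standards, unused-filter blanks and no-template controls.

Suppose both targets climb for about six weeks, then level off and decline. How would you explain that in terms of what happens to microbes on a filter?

Heating and sonicating dust in Tris releases humic material, metals and salts along with DNA, and spinning leaves the soluble ones in your supernatant. I don't see a purification step, so how much reaches the polymerase? At 30 mg per ml, 10 μl carries the extract of roughly 0.3 mg of dust and makes up 40% of the reaction. That is very likely to inhibit, and the dose grows every week. Your standards and blanks contain no dust, so they would look fine.

So I wouldn't explain that curve through microbial behaviour yet. DNA can decay or dislodge, but with steady input that would tend to give a plateau. Both targets falling together as dust builds up points first to inhibition, and the true amount could still be rising.

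I'd run late extracts neat, at 1:10 and at 1:100. Each tenfold dilution should add about 3.3 cycles, and a smaller shift or earlier signal indicates inhibition. Add an inhibitor-removal cleanup and a spiked internal control throughout, then see whether any decline remains.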